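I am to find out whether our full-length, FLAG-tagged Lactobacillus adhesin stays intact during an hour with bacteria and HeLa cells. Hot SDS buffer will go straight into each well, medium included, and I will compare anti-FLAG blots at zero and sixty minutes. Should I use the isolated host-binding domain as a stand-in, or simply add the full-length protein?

Confusion with the bacteria's own adhesin is the obvious worry, but the native protein has no FLAG tag.

I would, though, be mixing two surfaces with a molecule that may stick to both, and such molecules can join them. Whole adhesins can pull ten times as many bacteria onto cells, which is why competition assays may need a fragment that binds the host alone.

That could happen in my wells too. But it misleads only when attached bacteria are taken as a measure of blocking. I am washing nothing away and counting no bacteria. Free, cell-bound and bridging protein all enter the same lysate. The isolated domain, meanwhile, could tell me nothing about cleavage in the region it lacks. I will add the full-length protein and blot as planned.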